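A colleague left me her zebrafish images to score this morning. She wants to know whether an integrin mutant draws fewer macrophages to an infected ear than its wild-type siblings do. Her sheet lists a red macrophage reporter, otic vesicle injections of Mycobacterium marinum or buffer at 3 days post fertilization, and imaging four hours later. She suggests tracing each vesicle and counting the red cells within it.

Will that outline catch the responding cells? It becomes a problem in four-day larvae, where macrophages get in less easily and build up around the ear, so the neighboring tissue has to be counted too. Hers were injected at three days, and at that age an interior count after four hours can reveal a recruitment defect. I have no reason to enlarge the region.

I'll hide the genotype labels, trace the wall and count inside, as she proposed. Then I'll subtract each genotype's buffer average from its infected average and compare the two.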